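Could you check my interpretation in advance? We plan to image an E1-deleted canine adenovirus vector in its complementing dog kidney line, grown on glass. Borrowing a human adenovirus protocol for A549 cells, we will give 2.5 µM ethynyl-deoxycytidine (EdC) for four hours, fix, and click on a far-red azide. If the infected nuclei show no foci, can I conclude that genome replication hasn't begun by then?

Your readout depends on work done by the host cell, and you are changing the host. A labeled precursor has to be taken up and activated before a polymerase can use it. Cells that handle the natural building block perfectly well may make little use of a modified one, probably because their activating enzymes are more selective. DNA is then made without the label.

Here the dog cells must process EdC, and success in A549 doesn't tell you that they can. If they can't, busy nuclei will look idle, and you will place the onset of replication too late or miss it altogether.

For your line this is only a suspicion, but it has a close precedent. EdC fails to label human adenoviral DNA usefully in the complementing lines HEK293 and HER911, although the virus replicates. What works there is 5-vinyl-2′-deoxyuridine (VdU), detected with the intercalating probe acridine orange–6-methyl-tetrazine (AO-6MT). Ordinary tetrazine dyes fail to reveal it.

Before interpreting any dark nuclei, pick a time when qPCR shows vector genomes accumulating, and pulse sister coverslips with EdC or with up to 50 µM VdU. Fix and permeabilize, then stain the VdU set with fresh 50 µM AO-6MT in PBS for four hours at 37°C. Include infected cells without analog for background, and an EdC-labeled A549 sample to prove the click reagents. If only VdU gives foci in the dog cells, use it for your time course.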